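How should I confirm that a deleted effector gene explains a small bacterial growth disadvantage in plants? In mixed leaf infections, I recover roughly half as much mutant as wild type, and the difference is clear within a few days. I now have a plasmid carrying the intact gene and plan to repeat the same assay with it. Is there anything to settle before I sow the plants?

Sow enough to keep sampling well after the bacterial population stops rising. The first day that reveals a defect can be much too early to reveal its repair. Even a native-promoter plasmid, which is the best starting choice, may show little rescue for a week and apparently full rescue after two.

From a wild-type growth curve, pick one harvest during rapid growth, one as the plateau begins and one late in the symptomatic plateau. Commit to the last as your main test. At each, sample separate 1:1 competitions of mutant and complemented mutant against wild type, using three experiments of at least three replicates.

Divide each output ratio of test strain to wild type by its input ratio, and analyze the logs with confidence intervals. A complemented index significantly above the mutant's indicates rescue, which is partial if still below 1. Check plasmid retention and an empty vector before distrusting late samples.

The delay is documented for few effectors, so your schedule may differ. Only harvests at which the mutant remains impaired can demonstrate rescue.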